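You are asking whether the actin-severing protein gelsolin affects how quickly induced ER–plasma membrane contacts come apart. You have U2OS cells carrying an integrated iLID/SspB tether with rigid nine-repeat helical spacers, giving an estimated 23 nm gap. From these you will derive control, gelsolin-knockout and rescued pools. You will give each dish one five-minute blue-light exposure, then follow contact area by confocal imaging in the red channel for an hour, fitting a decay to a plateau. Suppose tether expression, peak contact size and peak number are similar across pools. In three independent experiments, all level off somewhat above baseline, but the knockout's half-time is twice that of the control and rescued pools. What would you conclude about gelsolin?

Your pools start with similar tether expression and similar contact size and number, so the knockout isn't slower simply because it has more contact to dismantle. The rescue also brings the half-time back, which makes an off-target edit or an accident of pool selection an unlikely explanation.

The five-minute exposure deserves some thought. A few seconds of light might catch contacts still growing, while a much longer exposure could remodel the cortex or stress the cells. Five minutes should be ample to saturate the switch, and may let some endogenous proteins settle into the junctions. But every pool gets the same exposure and reaches the same peak, so this defines the kind of contact you are studying without undermining the comparison.

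Once the blue light is off, iLID should relax within about a minute, and red-channel excitation should barely reactivate it. There is no obvious reason for gelsolin to alter that photochemistry. If switching off takes up part of the measured time, it would tend to shrink the ratio between pools. Likewise, a much shorter or longer spacer could change which proteins fit into the gap, but yours is the same throughout.

The hour of imaging would mislead if it ended while the knockout was still falling, because the fit could then trade half-time against plateau. All your curves level off, so the plateau is constrained by data. Its being somewhat above baseline could reflect dark-state binding or a few persistent contacts, and it occurs in every pool. Bleaching under matched imaging should also be shared, and would hardly follow both loss and restoration of gelsolin.

I would conclude that gelsolin speeds the disassembly of these induced ER–plasma membrane contacts, with the reversible portion taking about twice as long to resolve without it, although it is not essential for them to come apart. With three independent experiments and a rescue, I am fairly confident of that and would report it as it stands. Actin severing is the natural explanation, but these data don't establish that mechanism or show that native contacts behave the same way.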